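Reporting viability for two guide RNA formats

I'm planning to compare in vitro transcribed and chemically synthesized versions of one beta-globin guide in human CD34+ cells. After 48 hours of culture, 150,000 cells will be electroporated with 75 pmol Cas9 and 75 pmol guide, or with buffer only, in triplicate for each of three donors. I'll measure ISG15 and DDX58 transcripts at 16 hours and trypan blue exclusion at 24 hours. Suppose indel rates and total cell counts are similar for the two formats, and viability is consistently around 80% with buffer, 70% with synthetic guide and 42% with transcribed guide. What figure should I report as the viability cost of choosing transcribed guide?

I first need the right comparator. Buffer cells have been electroporated but have received no Cas9 or guide, so the drop from 80% to 42% includes costs I would pay with either format. The synthetic arm shares the pulse, protein and guide dose, and similar indel rates argue against extra cutting as the reason for the difference. The comparison I want is therefore 70% against 42%.

Could the percentages mislead me? Trypan blue scores only cells still present, so cells that have disintegrated vanish from the denominator. That would matter if one arm had lost substantially more cells, but total counts are similar. For every 100 cells counted in the synthetic arm, I have about 70 live cells against about 42 in the transcribed arm, so live yield agrees with percentage viability.

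I also wonder whether 24 hours is too early. Transcribed guide carries a 5′ triphosphate unless treated, and may contain double-stranded by-products, which can activate RIG-I and interferon signalling. Higher ISG15 and DDX58 would support that explanation without proving it caused the deaths. Some cells that exclude dye may die later, but this only limits my claim to the time measured. It doesn't undo a large gap that is consistent across donors.

I would report a viability cost of about 28 percentage points at 24 hours for transcribed relative to synthetic guide, as prepared here. That is a 40% relative reduction in viable cells, since 42 divided by 70 is 0.60. I would calculate the difference within each donor and show the 80% buffer value alongside, making clear that the first 10 points are lost with synthetic guide too.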